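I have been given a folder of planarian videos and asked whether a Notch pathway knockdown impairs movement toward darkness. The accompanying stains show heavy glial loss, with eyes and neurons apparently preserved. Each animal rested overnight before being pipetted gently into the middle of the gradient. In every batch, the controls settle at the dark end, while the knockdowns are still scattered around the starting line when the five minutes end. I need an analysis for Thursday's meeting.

My first thought is whether resting the animals has hidden anything. That happens when glia-depleted worms perform almost like controls, and it takes some 20 minutes of shaking under a lamp to bring out the difference. These knockdowns already fail after a quiet night. There is hardly any performance left for a challenge to remove, so I will work with the existing recordings.

I will read off positions minute by minute and keep all the nonarrivals, since dropping them would discard the phenotype. For minutes one through five, I will run one-sample t-tests against the midpoint for each group, with Bonferroni correction. The main result will be a direct comparison of the groups in a model that accounts for batch and repeated readings.

I also need speed and heading, because a worm near the start might have barely moved or might have circled. On Thursday I can say whether the knockdown impairs baseline phototaxis. I cannot assign that to glia alone, given that the pathway is expressed elsewhere.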